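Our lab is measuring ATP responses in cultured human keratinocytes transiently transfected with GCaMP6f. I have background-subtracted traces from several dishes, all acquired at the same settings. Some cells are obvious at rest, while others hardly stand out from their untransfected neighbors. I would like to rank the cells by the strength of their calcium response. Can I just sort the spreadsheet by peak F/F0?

Sorting by F/F0 is standard, but it assumes that the indicator supplies nearly all the resting light. In your faintest cells, autofluorescence may dominate, making normal responses look several times smaller.

First plot the ratio against F0, then compare time to peak and half-width. Low ratios confined to faint cells with ordinary kinetics point toward weak expression. In that case, split the cells by resting brightness and avoid ranking across groups. This explanation needs checking in keratinocytes, so measure untransfected cells to estimate autofluorescence and assess expression with a GFP antibody.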